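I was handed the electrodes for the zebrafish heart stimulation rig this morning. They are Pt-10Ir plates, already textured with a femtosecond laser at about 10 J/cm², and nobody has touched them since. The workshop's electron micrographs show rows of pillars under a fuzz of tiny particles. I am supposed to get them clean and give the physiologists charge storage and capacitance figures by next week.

Above all, I need to clean these with a CO₂-snow jet and keep them out of the sonicator. A single minute in ethanol could knock 5–10 µm chunks off the pillars. I would see plenty of texture afterward and never realize I had lowered both figures. Snow should leave them about as stable with more performance intact, although I must allow for losing bits up to 2–4 µm.

I'll photograph recognizable spots first, at about 1,000×, 5,000× and 20,000×. Then I'll fix a plate down, spray at about 30° to the stage and revisit those spots. I want the lightest treatment that clears the fuzz.

Will the remaining surface hold? I'll put three sprayed and three uncleaned plates through 45 cycles in phosphate-buffered saline, at 50 mV/s from −0.6 to 0.8 V against Ag/AgCl, and compare images again. For stable plates, I'll report one-cycle ∫|I|dt and Randles capacitance, each per geometric area. Those fragment sizes are thinly supported, so I'll measure my own.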